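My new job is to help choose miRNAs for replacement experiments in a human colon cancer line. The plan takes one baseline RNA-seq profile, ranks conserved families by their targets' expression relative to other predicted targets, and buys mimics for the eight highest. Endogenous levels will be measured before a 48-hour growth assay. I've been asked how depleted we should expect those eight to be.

We would be inferring that a brake has been removed without ever seeing the same system with it on. High output alone can't establish that. Where braking is already negligible, less of it makes hardly any difference, and some outputs are high anyway.

Our comparison is between different genes in one sample. Many families with ordinary target levels are probably too scarce to repress, leaving little further relief for the top eight to display. Raised sets also tend to carry longer, GC-poorer 3′UTRs, so we may be selecting on gene properties, though that link isn't proven causal. We could end up describing a mimic as restoring a lost miRNA when nothing was lost.

I'll tell the group to expect the eight to be about as abundant as families with unshifted targets. In tissue profiles only lowering is informative, and I have no reason to expect better from this line. The eight may be scarcer than families with lowered targets, but that wouldn't make them special. Before we buy anything, I'll ask for RT-PCR on them and on eight unshifted families. To look for actual loss, I'll compare the same targets between the line and normal colon epithelium, where a rise can indicate lost repression, and order mimics only where direct measurement confirms that the miRNA has fallen.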